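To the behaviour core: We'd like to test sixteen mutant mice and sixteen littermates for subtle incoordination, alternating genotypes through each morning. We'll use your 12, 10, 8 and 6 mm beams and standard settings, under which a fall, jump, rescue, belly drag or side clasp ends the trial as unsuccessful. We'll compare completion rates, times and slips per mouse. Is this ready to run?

Reply: Time of day won't bias the comparison, since you alternate genotypes.

With any completion score, I ask whether something besides the faculty being tested could earn it, making a defect look harmless. Certain plant immune receptors, for instance, still capture a pathogen protein without their recognition domain, because other regions maintain the association. The beam equivalent is a clumsy mouse crawling over in a normal time. Labs differ on whether that happens, so where crawls count as crossings, check by separating walks, crawls and failures.

That concealment depends on a crawl being able to earn a finishing time. Under your settings it can't, because dragging or clasping ends the trial. Your completion rate is already walking success, and every time belongs to a walk. Run it as planned, comparing all three measures at each diameter.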